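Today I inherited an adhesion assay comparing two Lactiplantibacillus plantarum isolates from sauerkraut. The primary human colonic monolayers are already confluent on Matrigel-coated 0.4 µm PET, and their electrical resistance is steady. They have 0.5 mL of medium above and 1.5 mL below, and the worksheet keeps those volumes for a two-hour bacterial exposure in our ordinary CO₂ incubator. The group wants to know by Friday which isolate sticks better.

A rushed comparison could mistake a heavier inoculum for better adhesion, so I need to plate both starting suspensions.

Do the inserts need any thought? Primary colonic sheets on this membrane can fall apart at an anaerobic air-liquid interface, particularly after bacteria arrive. That is the occasion for 8 µm PET with a dried collagen I film anchored beneath the Matrigel. Mine stay under half a milliliter of medium in a normal atmosphere. The usual support suits submerged culture, so I'll use the monolayers I was given.

I'll change to antibiotic-free medium, add equal doses of the isolates to replicate wells, and keep some wells uninoculated. Coated inserts without cells will show how much binding is to the support itself. After two hours, I'll wash everything the same number of times and look at the sheets under the microscope. Then I'll release the attached bacteria and plate serial dilutions. Percent adhesion is 100 times the recovered colony-forming units divided by those added, and I'll report that for each isolate with its spread across replicates.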